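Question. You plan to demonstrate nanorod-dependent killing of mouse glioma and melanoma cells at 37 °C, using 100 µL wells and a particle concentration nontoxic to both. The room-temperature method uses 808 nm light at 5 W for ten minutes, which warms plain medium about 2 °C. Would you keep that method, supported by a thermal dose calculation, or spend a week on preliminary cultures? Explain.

Model answer. Particle toxicity would ordinarily be the first worry, but this concentration harms neither line. The weak point is borrowing a safety limit from cooler conditions. An input that is harmless far below a damage threshold may cross it from a nearer start, particularly if local heating exceeds the bulk measurement.

Here the start moves up about 15 °C, injury begins around 41–45 °C, and the cell layer probably runs hotter than the medium. Killing attributed to nanorods could therefore be partly the laser's own.

I would spend the week. It is an empirical point, on limited evidence, that this move can reduce tolerable power to between a third and a fifth, despite a reassuring calculated dose. Expecting 5 W to be harmful, I would test each line without particles at 37 °C, from 0.5 to 2.5 W in half-watt steps. After 24 hours I would compare metabolic signal and cell counts with equally warmed, unirradiated wells, then work below the first decline in the more sensitive line.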